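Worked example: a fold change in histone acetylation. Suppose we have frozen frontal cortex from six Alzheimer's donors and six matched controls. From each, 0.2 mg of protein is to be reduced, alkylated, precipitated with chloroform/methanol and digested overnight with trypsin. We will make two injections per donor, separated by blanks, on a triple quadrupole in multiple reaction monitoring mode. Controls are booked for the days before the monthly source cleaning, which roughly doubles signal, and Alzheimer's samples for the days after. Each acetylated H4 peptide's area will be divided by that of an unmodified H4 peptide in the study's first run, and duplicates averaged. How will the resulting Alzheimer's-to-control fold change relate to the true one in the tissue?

An acetylated H4 peptide experiences the same reduction, precipitation and digestion in either group. Its acetyl-lysine is chemically stable, and denaturation stops deacetylases. Recovery may vary between donors, but with matched handling this should mostly add scatter.

Its treatment differs at the ion source. A peptide from a control meets a dirty source, while an identical peptide from an Alzheimer's donor meets a clean one and gives about twice the signal. An unmodified H4 peptide in the same injection would experience much the same gain and cancel it. Here, however, the denominator comes from the study's first run. It is one constant applied to every sample, so it drops out of the fold change and corrects neither sensitivity nor H4 recovery. Blanks and duplicate injections cannot remove a shift that coincides with diagnosis.

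The measured fold change will therefore be roughly twice the true one. Unchanged acetylation will look like a twofold increase, and a true halving will look like no change. Each acetylated peptide should instead be divided by an unmodified H4 core peptide from the same injection, with the groups interleaved on one side of the cleaning. Existing data can be largely rescued by that renormalization if the reference peptide was monitored in every run.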